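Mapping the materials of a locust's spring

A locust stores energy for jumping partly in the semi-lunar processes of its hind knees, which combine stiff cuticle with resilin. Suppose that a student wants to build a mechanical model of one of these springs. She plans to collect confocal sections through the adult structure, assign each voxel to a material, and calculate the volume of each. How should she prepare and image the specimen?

It is tempting to excite at 405 nm and call everything blue resilin. In the pleural arches of adult froghoppers and planthoppers, however, chitinous cuticle itself fluoresces blue at that wavelength, strongly enough to provide the cuticle image. In those arches, resilin is mapped by staining with Acridine Orange. Neither the difficulty of separating the materials nor the dye's selectivity is established in locusts, so the following procedure is the place to start, and its checks belong to the measurement.

1. Remove the muscle with hyaluronidase/trypsin at 0.5 mg/ml for five hours at 37°C. Avoid proteinase K and collagenase, which digest the resilin of hopper arches.
2. Photograph the unstained specimen under wide-field ultraviolet with a DAPI filter set (excitation 352–402 nm, emission 414–477 nm). This supplies a two-dimensional reference that does not depend on the dye.
3. Stain overnight in 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100, leaving out Calcofluor White. This step matters most, since it is meant to give resilin a signal of its own.
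4. Dehydrate in ethanol and mount in methyl salicylate to clear the specimen.
5. Excite the dye at 488 nm and collect 520–580 nm. Excite the cuticle at 405 nm and collect 410–465 nm. Adjust the detector offset to reduce cuticle signal in the dye channel.
6. Scan an unstained specimen in the same mountant at the same settings to reveal how much background enters the dye channel.
7. Confirm that the stained region clearly exceeds this background and matches the ultraviolet photograph. If it fails either test, do not report its volume as resilin.

When both tests are passed, assign the stained voxels to resilin and the blue voxels outside them to cuticle. Multiply each count by the volume of one voxel, and use those volumes in the model.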